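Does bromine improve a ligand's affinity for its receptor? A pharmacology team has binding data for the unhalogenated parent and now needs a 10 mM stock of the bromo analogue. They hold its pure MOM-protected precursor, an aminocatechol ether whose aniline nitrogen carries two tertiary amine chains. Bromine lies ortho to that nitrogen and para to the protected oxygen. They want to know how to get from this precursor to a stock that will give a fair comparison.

Most people would deprotect with methanolic HCl, inspect the proton NMR spectrum, and weigh out the salt. That stock could contain three ligands.

The proposed reason is that bromination of such an electron-rich ring reverses in acid: ArBr + HX ⇌ ArH + BrX. Moving right produces the parent ligand. With chloride present, the parent can be chlorinated, giving an analogue with the product's aromatic splitting pattern. All three may contribute to binding. With only bromide present, BrX is Br₂, and halogenation can return the intended ligand.

It follows that you should deprotect with HBr. For each mmol of free base in 10 mL of dry methanol at −60 °C, add 0.30 mL of acetyl bromide slowly. Exclude chloride and electron-rich scavengers. Hold cold for 30 minutes, stir about 12 hours at room temperature, confirm conversion, and evaporate.

Experience is narrow, so start small and use LC-MS to exclude the parent (78 below the ⁷⁹Br ion) and the chloride (44 below, with a 3:1 pair). Establish the hydrobromide's composition by elemental analysis, since it may hold three HBr. Each mL of stock needs 0.010 mmol of that salt.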